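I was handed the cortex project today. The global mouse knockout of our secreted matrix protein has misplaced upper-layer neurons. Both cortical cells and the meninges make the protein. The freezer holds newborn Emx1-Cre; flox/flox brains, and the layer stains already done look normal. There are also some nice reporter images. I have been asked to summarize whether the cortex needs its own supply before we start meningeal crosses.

My first instinct is to credit the meninges, since Emx1-Cre starts so early. But onset tells me nothing certain about completeness, and the reporter only vouches for itself. A minority of intact cells might secrete enough to hide everything.

So my priority is measuring the floxed exon in sorted embryonic cortical cells while those neurons migrate. For a deleted allele fraction p, null cells make up between max(0, 2p − 1) and p. Even 85% deletion would leave 15–30% able to make protein. Other groups' experience is mixed, so I need our own number.

I also want an independent driver with Cre-only controls. The later hGFAP-Cre could reveal something the first missed. I'll score late-born neuron positions at several ages and count affected animals. If the drivers disagree, I'll compare efficiencies and domains. If deletion is partial, I'll consider flox/null mice.

Today's summary will say: "No layering defect was detected in newborn Emx1-Cre; flox/flox mice. Deletion may be incomplete, so a cortical requirement is still possible." "Dispensable" waits for proof of timely, near-complete loss.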